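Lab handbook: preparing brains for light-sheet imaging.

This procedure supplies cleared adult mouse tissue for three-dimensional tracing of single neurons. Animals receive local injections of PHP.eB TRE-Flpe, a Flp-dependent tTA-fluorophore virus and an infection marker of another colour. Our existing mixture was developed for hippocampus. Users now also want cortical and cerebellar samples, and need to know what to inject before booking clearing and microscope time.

1. Set the Flpe driver:amplifier ratio separately for each target. Start at 1:10,000–1:1,000 for CA1, 1:300 for cortex and 1:30 for Purkinje cells. Cell types differ in how easily Flpe leakage ignites tTA feedback, so our hippocampal mixture would leave cerebellum nearly blank under any microscope.

2. Calculate in genomes, because titres vary. Divide (driver titre × driver volume ÷ dilution factor) by (amplifier titre × amplifier volume).

3. Reserve about 60% of the volume for concentrated amplifier, and adjust only the driver. Overall dilution lowers genomes per cell and suppresses activation nonlinearly.

4. Pilot the starting ratio and about threefold either side, with replicates. The cerebellar value is provisional. Untested cell types need several orders of magnitude, including driver-rich mixtures.

5. Inject about 250 nl locally, since retro-orbital delivery gives almost no labelling.

6. After three weeks, count labelled cells among marker-positive targets in ordinary sections, which separates too little driver from poor infection. Clear brains only once arbors near the injection centre can be told apart.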